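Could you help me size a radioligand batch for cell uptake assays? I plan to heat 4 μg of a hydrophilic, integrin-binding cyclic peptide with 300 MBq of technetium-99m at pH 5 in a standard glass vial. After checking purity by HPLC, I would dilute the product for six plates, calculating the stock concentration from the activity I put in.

Those 4 μg in untreated glass stand out. At that scale, a hydrophilic technetium peptide can leave over 80% behind, unseen by HPLC, and yours might too. Limited surface sites are the chief suspect, with ionic or hydrogen bonding to silanols at least as credible as hydrophobic sticking.

Count the withdrawn solution and emptied vial, and divide decay-corrected withdrawn activity by what you added. If recovery disappoints, try silanized glass with modestly more peptide, checking that the carrier does not suppress uptake in your cells. Calculate your dilutions from the recovered activity.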